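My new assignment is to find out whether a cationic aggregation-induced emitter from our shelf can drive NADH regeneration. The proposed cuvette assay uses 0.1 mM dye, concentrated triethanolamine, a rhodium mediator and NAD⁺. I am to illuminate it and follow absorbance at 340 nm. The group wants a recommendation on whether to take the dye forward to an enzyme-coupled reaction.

A negative answer will only be useful if I know that the dye was assembled. Plenty of donor is no assurance of that. Distyrylanthracene iodide, another cationic emitter, remains dissolved and makes no detectable hydrogen at 0.1 mM in molar ascorbic acid, yet works once extra iodide aggregates it. My dye, donor and reaction all differ, so I take that as grounds for a check.

I will make two cuvettes of the full assay mixture, both unheated. One receives 1 M NaI at 25 µL per mL of final volume, and its partner receives that volume of water. I will compare scattering and glow under UV before illuminating, then compare NADH formation. Particles can raise the apparent absorbance at 340 nm, so I will clarify aliquots and read them against matching dark controls.

If iodide increases NADH formation, it stays. If it does not, it goes, and a dim, clear unsalted sample will send me on to try hexafluorophosphate, strong NaCl or more dye. I will recommend dropping this emitter only if it also fails as aggregates in the assay mixture.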